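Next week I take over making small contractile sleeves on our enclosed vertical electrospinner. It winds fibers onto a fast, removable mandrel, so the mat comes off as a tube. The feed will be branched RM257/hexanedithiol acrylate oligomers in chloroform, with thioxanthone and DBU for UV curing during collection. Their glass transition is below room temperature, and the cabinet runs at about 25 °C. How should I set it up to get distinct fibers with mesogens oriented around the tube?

The mandrel is my collector, so I'll warm its surface to roughly 50 °C with an infrared lamp. Leaving it cool to preserve the fibers is tempting, but this formulation gives sharper fibers and better mesogen alignment with warming.

I'll make one sleeve that way and one without infrared, using the same feed and settings. Both get a dichloromethane wash, followed by electron microscopy for shape and polarized microscopy for alignment, since either could fail alone. Should the heated sleeve be worse, I'll back off the temperature. Otherwise, the lamp becomes part of my standard setup.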